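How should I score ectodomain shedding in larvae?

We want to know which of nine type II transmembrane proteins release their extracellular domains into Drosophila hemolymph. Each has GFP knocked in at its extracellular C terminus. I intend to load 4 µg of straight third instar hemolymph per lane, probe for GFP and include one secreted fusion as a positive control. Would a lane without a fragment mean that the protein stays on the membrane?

Best answer: What catches my eye is the 4 µg of unenriched hemolymph. Around that load, anti-GFP blots fail to show something like half, or more, of tagged proteins that are known to circulate. A shed fragment could go unseen too, and your single control can't tell you how likely that is.

Collect several lines with C-terminal GFP knock-ins in known circulating proteins. Run them beside untagged larvae at 4 µg and at several times that amount, though there is no guarantee that extra material will bring bands up. Count the proteins with no correctly sized band above background, then compare their detection rate with that of your nine at equal load. If both rates are poor, the assay could explain your blanks, although that demonstrates shedding for none of them.

For controls still absent at the heavier load, try GFP immunoprecipitation. It is unproven for this purpose, so judge it by whether those controls appear.

Count a blank against shedding only at a load where almost every known protein shows. If many stay hidden, leave shedding undecided and use a second assay.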